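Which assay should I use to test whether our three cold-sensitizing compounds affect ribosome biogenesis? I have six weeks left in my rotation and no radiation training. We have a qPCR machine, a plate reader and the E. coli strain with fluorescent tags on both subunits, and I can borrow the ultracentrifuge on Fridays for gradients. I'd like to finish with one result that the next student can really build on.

Use sucrose gradients as your main assay. They can reveal accumulating precursors directly, need no radioactivity, and leave fractions for the next student.

Spend week one on the plate reader, finding doses that slow growth by about half at 20°C. Record both fluorescence channels, but don't drop a compound over an unchanged ratio, since tagged proteins also fluoresce in unfinished particles.

Use the second Friday to practise on untreated cells and a positive control, such as lamotrigine in the cold or sublethal chloramphenicol. The next three give you biological replicates of vehicle, positive control and all three compounds, leaving one spare. Treat 100 to 200 ml at OD600 0.1, harvest half within an hour and half after about two doublings, and freeze pellets earlier in the week. Use the untagged parent if available, because tags can affect assembly in the cold.

Load 5 to 10 A260 units on 10 to 40% sucrose with 10 mM magnesium, starting with about four hours at 35,000 rpm and 4°C in an SW 41. Look for new shoulders and more free subunits relative to 70S. Use the sixth bucket for vancomycin as a damage control, since long exposure in the cold can give a precursor-like peak near 40S, possibly through lysis. Run any hit's early pellets with matching vehicle on the spare Friday, and treat peaks that appear only late or with falling OD as possible damage.

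Save RNA from every culture for RT-qPCR of precursor versus total 16S and 23S, which becomes your fallback if gradients aren't working by week three. Use the same assay to check new peaks for immature rRNA against matching vehicle fractions. Translation inhibitors also disturb assembly, so aim to hand over one reproducible defect with frozen fractions, leaving particle maturation and direct versus indirect action as the next questions.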